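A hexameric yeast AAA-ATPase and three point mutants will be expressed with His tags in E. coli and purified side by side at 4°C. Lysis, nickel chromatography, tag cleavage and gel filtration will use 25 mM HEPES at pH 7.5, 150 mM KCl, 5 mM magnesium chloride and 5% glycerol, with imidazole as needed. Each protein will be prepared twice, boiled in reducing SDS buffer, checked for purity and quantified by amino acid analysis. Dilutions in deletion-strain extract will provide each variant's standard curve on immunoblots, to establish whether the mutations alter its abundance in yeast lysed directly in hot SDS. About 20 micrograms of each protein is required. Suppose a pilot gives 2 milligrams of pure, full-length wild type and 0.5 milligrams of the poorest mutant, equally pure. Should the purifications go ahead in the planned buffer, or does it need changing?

These proteins are destined to be boiled in SDS and used as mass standards, so the buffer has to deliver enough intact, pure polypeptide of known concentration. It contains no nucleotide, and many AAA-ATPases form less stable hexamers without ATP or ADP. Point mutations can worsen that instability, which would matter in an assay of activity or assembly. Here, both the standards and the yeast samples are denatured before comparison, and their earlier oligomeric state has no bearing on the signal.

Instability could still cause trouble through aggregation or proteolysis, but the pilot speaks to both. The poorest mutant yields 500 micrograms against a requirement of 20, a twenty-five-fold margin, and is as pure as the full-length wild type. A second preparation could be ten times worse and still suffice. The absence of a reducing agent during purification is similarly unimportant, because the reducing sample buffer will break any stray disulfides.

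Could the fourfold difference in yield bias the abundance comparison? Each preparation is quantified by amino acid analysis, so recovery from E. coli does not enter the calculation. That method counts contaminating protein too, but purity is checked and is equal in the pilot. The lower yield might hint at a less stable mutant, although only the yeast measurements can show whether it is scarcer in its own host.

The remaining ways to misread the blots are already covered. A mutation that weakens antibody binding will affect that variant's own standard curve and its yeast sample alike. Dilution in deletion-strain extract gives the standards a comparable background for transfer and detection, without adding endogenous protein. Direct lysis in hot SDS limits degradation and the loss of insoluble mutant protein, while duplicate preparations will expose an aberrant standard.

Adding nucleotide or reformulating the buffer would spend time and reagents preserving properties that this measurement never uses. There is little doubt that the present conditions are adequate, and the purifications should go ahead in the planned buffer.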